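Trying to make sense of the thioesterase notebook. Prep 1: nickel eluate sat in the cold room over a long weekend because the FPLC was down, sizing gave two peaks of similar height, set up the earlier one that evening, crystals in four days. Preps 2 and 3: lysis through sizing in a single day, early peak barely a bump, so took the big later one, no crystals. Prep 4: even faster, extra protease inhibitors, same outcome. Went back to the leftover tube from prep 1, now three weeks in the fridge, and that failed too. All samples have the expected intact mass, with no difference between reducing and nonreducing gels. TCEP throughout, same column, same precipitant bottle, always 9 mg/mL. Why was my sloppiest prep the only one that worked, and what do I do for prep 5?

Most likely the early peak is a slowly forming, noncovalent oligomer, and that is what crystallises. The long weekend gave it time to accumulate. The leftover probably drifted back to a mixture or aggregated over three weeks, which intact mass would miss. So age the protein before sizing, then use it fresh.

1. Hold the nickel eluate at 4 °C, matching prep 1's buffer and concentration. Size a little daily until the early peak's share levels off, probably three to four days. Stop sooner if void material grows or recovery falls.
2. Collect both peaks separately, omitting the valley, and set each up that evening at 9 mg/mL. Seed some drops from any surviving prep 1 crystals. Flash-freeze spare protein at once in small aliquots, and check a thawed one on the column.
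3. Check the early peak by SEC-MALS or mass photometry, and rerun the leftover to see what it became.

If the peak doesn't grow, hold the eluate more concentrated, then try incubating at room temperature.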